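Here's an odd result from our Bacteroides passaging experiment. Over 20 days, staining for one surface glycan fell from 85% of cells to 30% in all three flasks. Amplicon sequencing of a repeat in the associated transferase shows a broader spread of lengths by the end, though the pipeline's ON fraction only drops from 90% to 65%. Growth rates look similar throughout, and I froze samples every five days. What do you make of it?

This looks like phase variation by repeat slippage, with something else explaining why 65% read as ON but only 30% stain. Three matching flasks suggest biased switching or selection too subtle for growth curves.

- The pipeline may overcall ON. Check its frame assignments against raw reads, and sequence a cloned repeat to measure PCR stutter. Count new in-frame lengths as unresolved until you've stained clones carrying them, since gaining or losing even one amino acid might disable the enzyme.
- A second switch may silence in-frame cells. Bacteroides often controls glycans through invertible promoters, so check the locus by orientation-specific PCR.
- Staining may have drifted, or another capsule may mask the epitope. Regrow all frozen timepoints briefly and stain them together at matched growth phase.

The most telling test is to sort day 20 cells by staining and sequence both fractions, comparing exact repeat lengths. If many negatives have a known active length and are promoter ON, sequence their genomes.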